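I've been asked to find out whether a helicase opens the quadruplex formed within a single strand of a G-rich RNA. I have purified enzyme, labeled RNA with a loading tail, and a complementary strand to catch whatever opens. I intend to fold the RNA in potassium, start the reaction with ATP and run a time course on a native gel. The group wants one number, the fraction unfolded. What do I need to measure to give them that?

My first instinct is to measure duplex and subtract the no-enzyme control. But duplex doesn't tell me where its RNA came from, and a quadruplex built from several strands gives the same product as my intramolecular one. When NS3 acts on a short-loop model RNA in potassium, plenty of duplex forms as the multistrand band fades, yet the intramolecular band doesn't measurably drop. Subtraction leaves that error in place, because the enzyme takes apart more multistrand material than the trap manages alone.

So I need to watch the fold itself. I'll run matched reactions with and without helicase, both sampled from time zero. Folded RNA without protein and a duplex marker seem sensible for placing the bands. For that model RNA on a 20% gel, the band assigned as intramolecular runs ahead of duplex and the multistrand one behind, but I'll check my own.

Next I'll add up all the RNA signal in each lane and express every band as a share of it. The slow bands have to go in, or duplex will look bigger than it is. My number is the intramolecular share at zero minus its share at the end, set against the same loss with trap alone. I'll also work out the rise in duplex share. If that rise repeatedly outstrips the loss, something else is feeding the product.

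Is this sure to work? I can rely on it to measure net loss of the fold, even though the NS3 mismatch isn't established for other enzymes or sequences. It won't tell me that a steady band never opens, since the RNA could refold before capture or be replaced by released strands. That is why I'd write "no detectable net intramolecular unfolding."

If multistrand material proves negligible throughout, duplex over duplex plus intramolecular will do. Otherwise the group gets the drop in the intramolecular band, with its control beside it.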